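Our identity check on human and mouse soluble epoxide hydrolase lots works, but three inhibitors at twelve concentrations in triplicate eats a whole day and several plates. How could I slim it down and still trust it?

Cut it to the one inhibitor that best separates human from mouse, at two concentrations, and keep the full curves for lots that fail. You are only classifying lots, and your existing curves already show which wells carry that information.

From those data, pick one concentration near the geometric mean of the two IC50s, where the species differ most, and a higher one that inhibits both, if solubility allows. With a tenfold IC50 gap and ordinary slopes, the first leaves about 25% activity in the sensitive enzyme and 75% in the other. Avoid relying on a high concentration alone, since selectivity fades there.

I'd set up each plate like this:

- Give every lot DMSO and both concentrations in triplicate, which is nine wells.
- Treat retained human and mouse reference lots identically, so a bad inhibitor stock can't be mistaken for a bad lot.
- Include three to six no-enzyme wells, as fluorogenic epoxide substrates hydrolyse slowly on their own.

Two new lots plus references then take about half a 96-well plate. Keep enzyme, substrate, BSA, DMSO and preincubation time fixed. Enzyme concentration matters particularly, because potent sEH inhibitors can simply titrate the protein.

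Before switching, score your past runs using only the chosen concentrations, then run both versions together on the next two or three lots, including a blinded swap. Set acceptance windows from that scatter, roughly the mean plus or minus three standard deviations, and make sure the species don't overlap. Record specific activity from the DMSO wells too, since a partly dead lot can still pass on identity.

If the best gap is under about tenfold, add a second inhibitor, ideally with the opposite preference, or use a five-point curve. The short check can miss minor cross-contamination, so use peptide mapping when that matters.

Much of your day probably goes on dilutions, so freeze single-use DMSO aliquots at 100 times the final concentrations. The check should then take an hour or two.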